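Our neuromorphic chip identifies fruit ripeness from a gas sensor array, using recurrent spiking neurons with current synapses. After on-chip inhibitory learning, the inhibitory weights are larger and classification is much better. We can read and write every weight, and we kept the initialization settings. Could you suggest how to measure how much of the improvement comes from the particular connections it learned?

Results like yours arise as an inhibitory rule does two things together. It raises overall inhibition, which can keep spiking irregular and decodable, and it tailors inhibition to each neuron's drive. Scrambling the weight table breaks that tailoring and may destabilize the chip, so the resulting drop can exaggerate what the connections contribute.

The informative comparison is an untrained configuration with the same final balance, which may deliver almost the entire improvement.

1. Divide mean inhibitory charge per spike by mean excitatory charge per spike to get g, before and after learning.
2. Generate weights from your initialization settings, since resampling learned values amounts to scrambling again.
3. Scale inhibition by g_after/g_before, disable learning, and replay the same sensor recordings.
4. Compare rates, interval variability and correlations with the trained chip's, tuning g until they agree.
5. Refit the classifier for each configuration and score unseen recordings over several seeds.

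The share that balance leaves unexplained is (trained − rescaled)/(trained − initial). If both trained and rescaled configurations score almost perfectly, repeat with closer ripeness stages before generalizing.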